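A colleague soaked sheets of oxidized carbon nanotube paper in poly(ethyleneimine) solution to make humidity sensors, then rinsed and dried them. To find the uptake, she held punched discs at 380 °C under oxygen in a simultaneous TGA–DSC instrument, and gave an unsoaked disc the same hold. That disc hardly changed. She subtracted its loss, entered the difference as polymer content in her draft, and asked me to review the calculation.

As it stands, the draft risks reporting burnt nanotubes as polymer, making the sheets seem richer in coating and poorer in carbon than they are. Oxidized tubes appear to lose their thermal stability when coated with a polyamine, and the apparent loading can be two to three times the true one. A constant-temperature hold offers no protection. The unsoaked disc cannot expose the error, and neither could a polymer-only run, because the effect needs both components together.

I recommend cutting fresh pieces of thoroughly rinsed, dried sheet for replicate CHN analysis, along with unsoaked sheet and the polymer used in the bath. With nitrogen expressed in mass percent, polymer wt% = 100 × (N_soaked − N_unsoaked)/(N_polymer − N_unsoaked). Nanotubes make up the balance. The rise in nitrogen must stand clear of the variation between pieces, and the calculation assumes that the adsorbed polymer keeps its composition.

Early combustion has been inferred for only a narrow range of materials, so she should test it on her sheets. If her corrected loss is much larger than the nitrogen-based value, the tubes probably burned. The thermal data can stay as evidence that coating occurred.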